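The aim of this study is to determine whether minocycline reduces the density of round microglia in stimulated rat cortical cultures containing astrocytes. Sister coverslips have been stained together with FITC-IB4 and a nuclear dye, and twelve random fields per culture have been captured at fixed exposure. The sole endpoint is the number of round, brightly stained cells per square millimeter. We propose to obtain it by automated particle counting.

The analysis will use IB4 particle counts as proposed. This lectin can mislead when the goal is to count all microglia in a mixed culture, because ramified cells may blend into the astrocyte background. Such totals require Iba1 or CD11b. Our endpoint includes only round, bright cells, which are the ones IB4 shows well, so faint ramified cells take nothing away from it.

An analyst will first mark qualifying cells by hand in coded images drawn from both groups, judging brightness relative to adjacent astrocytes. The intensity cutoff and particle size range will be tuned to match those marks, then applied unchanged to every image. Touching cells will be separated using their nuclei.

For each culture, the summed count will be divided by the area sampled. Minocycline and vehicle values will be paired within each preparation, and we will report the mean difference with a confidence interval across independent preparations. The conclusion will be stated as an effect on the density of round, IB4-bright microglia.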